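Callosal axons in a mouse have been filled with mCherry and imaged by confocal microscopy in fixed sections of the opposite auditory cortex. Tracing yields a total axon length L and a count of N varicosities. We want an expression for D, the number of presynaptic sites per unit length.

The axons contain D × L sites. Because a fill shows only shape, just a fraction s appear as counted swellings. Meanwhile, only a fraction p of swellings are synaptic, since mitochondria and hollow thickenings also bulge. Counting the detected sites both ways gives s × D × L = p × N, so D = p × N / (s × L).

Plain N / L therefore works only if p happens to equal s. Reported fractions are inconsistent, so measure yours by electron microscopy of swellings and shafts, or present N / L as varicosity density with a range over stated values of both.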